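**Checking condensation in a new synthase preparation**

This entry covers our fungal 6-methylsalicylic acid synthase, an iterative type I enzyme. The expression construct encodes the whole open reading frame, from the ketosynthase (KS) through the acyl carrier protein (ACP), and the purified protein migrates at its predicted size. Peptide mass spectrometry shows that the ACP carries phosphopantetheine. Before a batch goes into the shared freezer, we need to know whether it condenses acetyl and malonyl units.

1. Assay the preparation directly with acetyl-CoA, malonyl-CoA and NADPH, relying on its own ACP. A carrier cut out of a synthase can load normally yet fail to support condensation, which is why separated domains merit a parallel test with *E. coli* ACP. Here the carrier remains in the complete protein, so no substitute is needed.
2. Run an approved batch alongside it at the same enzyme concentration. This checks the reagents and provides a reference for activity.
3. Include a reaction without enzyme and another with enzyme pretreated with cerulenin. The first reveals background, and the second tests whether the signal depends on KS activity.
4. Acidify timed samples, extract with ethyl acetate and compare them with a 6-methylsalicylic acid standard by HPLC. Measure product because CoA release can also come from hydrolysis.
5. Approve the batch if product accumulates at a rate comparable to the reference and the controls suppress it. If only the reference works, investigate the new batch for oxidation, aggregation or incomplete phosphopantetheinylation, as you would for any inactive preparation.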